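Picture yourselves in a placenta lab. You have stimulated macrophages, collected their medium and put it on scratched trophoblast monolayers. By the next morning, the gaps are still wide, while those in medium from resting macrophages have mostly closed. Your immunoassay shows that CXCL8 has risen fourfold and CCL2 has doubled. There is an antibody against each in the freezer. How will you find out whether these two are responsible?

Most of you would add plenty of antibody. But imagine migration as a hill, with chemokine concentration along the bottom. Control cells sit near the summit, and treated cells sit down the far side. Remove all the chemokine and you drag them over the top and down the near side. They are still slow, and you acquit the guilty molecules. Your aim is to bring them back to the control level.

Start by estimating the surplus as one minus control over treated. That gives three quarters for CXCL8 and half for CCL2. This untested guide helps you rank batches, but it won't give you a dose. Neither will the datasheet, which only describes blockade.

You find the dose in the scratch assay itself. Try 0, 0.125, 0.25, 0.5, 1 and 2 micrograms per milliliter, moving the range to suit your antibodies and chemokine load. Never more than double, or you may step over the summit. Try each antibody alone, then both, since the pair may need less of each. Above all, run every dose in both media, because slowing in control medium warns you that you are removing something useful. Give both media isotype wells matched for total IgG, and include serum as a positive control.

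Now take percentage closure. Subtract treated with isotype from treated with antibody. Divide by the original deficit, which is control with isotype minus treated with isotype. Pick the lowest dose that scores near one and spares the control. Repeat it and its neighbors on independent batches, and titrate again when chemokine levels change.

If rescue fades at high doses while controls slow and isotype does nothing, suspect overshoot. If controls slow and nothing rescues, try lower and intermediate doses. And remember that our hill is inferred from sparse evidence. Test it by adding increasing amounts of recombinant chemokines to control medium.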